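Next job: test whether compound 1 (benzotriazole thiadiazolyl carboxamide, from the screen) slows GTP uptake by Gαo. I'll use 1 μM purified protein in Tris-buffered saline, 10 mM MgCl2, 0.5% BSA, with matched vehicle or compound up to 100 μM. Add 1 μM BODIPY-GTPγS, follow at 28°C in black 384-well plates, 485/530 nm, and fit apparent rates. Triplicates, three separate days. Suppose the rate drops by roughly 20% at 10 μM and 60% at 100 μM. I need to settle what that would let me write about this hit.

I could write that compound 1 slows BODIPY-GTPγS uptake by purified Gαo in a concentration-dependent way, with modest potency. Reductions of 20% at 10 μM and 60% at 100 μM put half-inhibition at roughly 50 μM. That is only an estimate, since the range would not define the bottom of the curve.

The main thing to weigh with an aromatic screening compound at 100 μM is whether it merely dims the fluorescence. Absorption or steady quenching would scale the whole trace down, and compound fluorescence would add an offset. Either could mislead a single endpoint reading, and dimming would lower a raw initial slope. However, neither changes the rate constant of an exponential fitted with its baseline and amplitude free, which is how I'll fit the traces. A lower constant means that the signal takes longer to approach its plateau.

The other conditions support that reading. Matched vehicle accounts for the solvent, and the 0.5% BSA, roughly 75 μM against 1 μM Gαo, makes nonspecific capture of the target by compound aggregates less likely. Albumin may bind some compound, so I'll quote concentrations as added. Triplicates on three days will show reproducibility, with each day treated as one independent value. The 60% effect should be well clear of ordinary scatter, while the 20% effect will need its error bar.

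Uptake by Gαo is normally limited by release of bound GDP, so slower GDP release is a reasonable hypothesis for the mechanism. This experiment does not locate a binding site or address selectivity or activity in cells.

The sentence for the report would be: “Compound 1 reduced the apparent rate of BODIPY-GTPγS binding to purified Gαo by approximately 20% at 10 μM and 60% at 100 μM, identifying it as a weak inhibitor of nucleotide uptake in vitro.”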